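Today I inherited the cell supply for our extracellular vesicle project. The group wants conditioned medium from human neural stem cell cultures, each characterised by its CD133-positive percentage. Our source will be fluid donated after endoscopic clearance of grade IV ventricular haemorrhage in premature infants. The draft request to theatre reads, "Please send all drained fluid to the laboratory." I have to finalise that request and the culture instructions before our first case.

Every cell in a flask can contribute vesicles, so I care about the composition of the culture. As written, the request could bring me everything in one container. Yet the fluid present before flushing gives cultures with a CD133-positive majority, on average, while the flushed material gives only about one positive cell in four. Growing them to passage 3 does not even this out.

My request will now read, "Before any irrigation, gently draw ventricular fluid into a 50 mL syringe on the outflow channel. Cap it, label it FIRST DRAW, and send it apart from the washings."

Only that syringe will feed our production flasks. I will centrifuge it without delay (370 × g, 10 minutes), leave the erythrocytes in, and grow the pellet on poly-L-ornithine/laminin in our N2/B27 stem cell medium with heparin, EGF, FGF2 and LIF.

Before collecting vesicles, I will check CD133 and the absence of CD45 at passage 3. Since this preference is not widely confirmed, I will test separately grown washings from our first few infants at that passage too.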